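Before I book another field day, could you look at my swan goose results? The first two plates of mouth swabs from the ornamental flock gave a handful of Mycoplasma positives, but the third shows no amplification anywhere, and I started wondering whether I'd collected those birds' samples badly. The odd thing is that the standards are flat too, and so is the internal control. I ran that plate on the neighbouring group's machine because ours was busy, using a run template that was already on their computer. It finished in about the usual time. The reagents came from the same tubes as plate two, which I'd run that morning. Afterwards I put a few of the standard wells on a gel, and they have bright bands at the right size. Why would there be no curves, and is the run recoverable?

The PCR worked, but the machine almost certainly wasn't reading or displaying the right fluorescence, and the borrowed template is the prime suspect. Poor swabbing couldn't flatten the standards, so hold off on the field day. Recovery depends on what was recorded.

Save a copy of the run file, open the raw or multicomponent view, and check these in order:

1. The wrong dyes may be assigned, or the wells left undefined. If the raw traces rise, assign the correct reporters and reanalyse. Many machines store all channels regardless of the labels, but if yours were never scanned, as with a SYBR/FAM-only setting and probes in other channels, those curves are gone.
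2. The template may expect ROX as a passive reference when your mix has little or none. This tends to give noisy or distorted normalised traces. Set the reference to none and reanalyse, which should recover the run.
3. Data collection may have been off or attached to the wrong step. Look for the camera or plate-read symbol on the annealing/extension step. The run can take much the same time either way, and without usable reads at each cycle you can't recover Cqs.

If the settings are all correct and the raw traces are still flat, check that your plate and seal suit their optics and, for a probe assay, that the probes went into the mix. Leaving them out would also give good bands with no signal.

Should the file be beyond saving, rerun the stored extracts on your own machine, which only costs you a plate. Don't cycle the old plate again, because it has already amplified. You could get provisional calls from an endpoint fluorescence read of the unopened wells or from a gel, but weak positives may be missed, so treat these birds as untested until you have a valid run.

Keep that opened plate well away from your setup bench, since the standard wells are now full of amplicon.

Separately, if you're screening healthy birds for carriage, mouth swabs may undercount it, because geese tend to carry mycoplasmas in the cloaca. That's less certain for swan geese, so swab both sites next time you handle them and compare.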